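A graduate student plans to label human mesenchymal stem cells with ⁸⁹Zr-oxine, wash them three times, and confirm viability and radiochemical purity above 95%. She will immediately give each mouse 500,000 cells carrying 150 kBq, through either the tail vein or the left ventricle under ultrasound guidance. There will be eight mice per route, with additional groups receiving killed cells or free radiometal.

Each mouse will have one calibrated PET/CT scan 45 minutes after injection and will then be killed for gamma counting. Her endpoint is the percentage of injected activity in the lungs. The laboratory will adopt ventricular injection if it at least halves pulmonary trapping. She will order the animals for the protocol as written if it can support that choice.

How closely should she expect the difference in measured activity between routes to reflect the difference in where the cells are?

A scanner and a gamma counter both detect zirconium, whether or not it is inside a cell. The question is therefore how far label and cells could part company in 45 minutes, and whether that could create or conceal a twofold difference.

Leakage is the obvious candidate. Oxine carries zirconium across the membrane, after which the metal binds to material inside the cell. Some escapes over hours and days, but these cells are washed, checked and injected immediately, so little should be free at the time of measurement. Suppose, for illustration, that 5% were free and a tenth of that lay in lung blood. It would add half a percentage point to the lung value, which is small beside the heavy trapping expected after tail vein injection. The free radiometal group will show how large this contribution could be.

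Cell death is the next candidate, because macrophages can collect labeled debris and carry it elsewhere. That matters greatly when tracking cells for days, but a viable preparation has little time to die and be cleared here, and the killed cells show what such a pattern would look like. Division and radiation damage are also too slow to distort the comparison appreciably.

Could the measurement itself mislead? Breathing blurs PET images, and activity in the heart can spill into the apparent lung signal, particularly after ventricular injection. Counting the excised lungs removes both problems. A needle in the right ventricle would send cells straight to the lungs, but ultrasound guidance makes that unlikely, and the scan should reveal it.

Finally, some cells injected into the left ventricle may cross the systemic capillaries and lodge in the lungs anyway. Their signal represents real trapping and belongs in the endpoint. Later survival is a separate question from the one the laboratory has chosen to decide on.

She can therefore expect, with good confidence, that the difference in activity will closely reflect the difference in cell location. Eight mice per route should resolve a halving unless the injections are unusually variable. The protocol supports the choice, and she should order the animals as written.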